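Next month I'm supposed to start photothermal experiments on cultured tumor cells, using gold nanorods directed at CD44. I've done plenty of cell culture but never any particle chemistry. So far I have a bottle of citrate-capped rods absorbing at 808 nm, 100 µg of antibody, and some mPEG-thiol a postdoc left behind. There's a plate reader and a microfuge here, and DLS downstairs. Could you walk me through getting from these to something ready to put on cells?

I'd buy OPSS-PEG-NHS, about 5 kDa, to anchor the antibody through sulfur, because your mPEG-thiol can displace adsorbed IgG even when the antibody goes on first. That loss varies between preparations and may be small with a brief backfill, so check yours by including rods made without linker in the dot blot below. Exchange 25 µg of carrier-free antibody into bicarbonate, pH 8.5, react with a tenfold molar excess of linker overnight at 4 °C, and desalt.

Add about 10 µg per mL of OD 1 rods for two hours, then backfill with 5 µM fresh mPEG-thiol for 30 minutes. Wash twice at around 7,000 g for 15 minutes and refrigerate in sterile PBS with 0.1% BSA. Practice with PEG-only rods first.

Expect a slight redshift and DLS increase. Peak broadening in medium means aggregation, so increase the PEG. Confirm binding on a CD44 dot blot, then dose cells at OD 0.5 for two hours, wash, and try 808 nm at 1 to 2 W/cm² for five minutes. Include PEG-only, isotype, laser-only and unirradiated controls.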